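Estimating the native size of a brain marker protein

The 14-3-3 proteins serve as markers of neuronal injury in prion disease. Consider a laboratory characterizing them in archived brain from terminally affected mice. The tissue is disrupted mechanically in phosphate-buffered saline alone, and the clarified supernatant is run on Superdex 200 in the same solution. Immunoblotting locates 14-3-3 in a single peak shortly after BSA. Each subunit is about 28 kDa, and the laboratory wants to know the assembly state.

Most people would first read the mass from a calibration curve, and here that is appropriate. For each globular standard, calculate Kav = (Ve − V0)/(Vt − V0), using the elution, void and total column volumes. Plot Kav against log mass and interpolate the unknown. An apparent mass near 60 kDa is consistent with a dimer, subject to the usual allowance for shape.

The same position deserves suspicion when detergent-treated prions run in detergent-free buffer. They seem to adhere to the packing until the sample's micelles dislodge them, and those micelles can also overwhelm the protein's light scattering. Protease-resistant particles from late disease may thus look small while mostly weighing hundreds of kilodaltons to megadaltons. Truly small oligomers can prevail in early infection or after in vitro amplification. Experience differs among laboratories, so check such preparations by sedimentation against standards.

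This extract, however, was made in saline alone. It carries no detergent micelles, and its diseased origin does not undermine calibration for a soluble marker. Report an apparent dimer and list the standards used.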